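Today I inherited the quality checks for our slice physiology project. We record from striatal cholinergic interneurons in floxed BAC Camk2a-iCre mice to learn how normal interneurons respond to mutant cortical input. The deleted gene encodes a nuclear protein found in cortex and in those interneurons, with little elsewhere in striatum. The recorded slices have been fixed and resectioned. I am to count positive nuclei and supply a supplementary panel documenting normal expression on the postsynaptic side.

Most people would photograph a few positive interneurons and cite the driver as specific to projection neurons. But this line recombines in roughly eight of ten striatal cholinergic cells, so I would just be photographing the ones that escaped. With efficient deletion, I should anticipate 80–90% fewer positive nuclei, even in slices full of healthy interneurons.

After confirming the strain, I will co-stain controls for choline acetyltransferase (ChAT) and score overlap in both directions. The cholinergic fraction of protein-positive cells is f. A reporter cross will give me r, the labeled fraction of ChAT cells, which I want firsthand because the existing evidence is slim. My predicted ratio to controls is 1 − f × r, or about 0.2, if the protein has cleared and other cells are spared.

Next I will compare positive nuclei per square millimeter with matched Cre-negative slices, using separate ChAT counts to check survival. If the prediction holds, most cells we recorded were themselves mutant. Isolating the effect of cortical input would then require viral Cre restricted to cortex.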